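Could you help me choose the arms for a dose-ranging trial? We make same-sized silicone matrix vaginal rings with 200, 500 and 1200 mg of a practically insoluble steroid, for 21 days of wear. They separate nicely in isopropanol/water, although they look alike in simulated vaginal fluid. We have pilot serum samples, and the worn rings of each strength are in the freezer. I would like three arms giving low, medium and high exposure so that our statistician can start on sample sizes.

Assay those frozen rings before choosing arms, because your three strengths may deliver nearly the same dose. Vaginal fluid amounts to less than a millilitre and can apparently saturate even while drug is being absorbed. Isopropanol/water hides that limit, whereas your matching aqueous curves warn of it.

Subtract residual drug from loading. If two strengths lost similar masses, far below their sink release, and remain mostly full, treat them as one dose level.

Next, fit each sink curve as a burst plus two exponential pools. Holding the amounts fixed, divide both rates by (1 + γ), choosing γ separately for each strength to match its mean loss at day 21. Use the slowed rates in a population model fitted jointly to serum levels and individual losses. Withhold the middle strength and aim to predict its total exposure and peak within 10%.

Space the arms by predicted exposure, with only one on any plateau. If that requires loadings below 200 mg, pilot them instead of extrapolating. Evidence for this ceiling is limited, so let your own worn rings decide.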